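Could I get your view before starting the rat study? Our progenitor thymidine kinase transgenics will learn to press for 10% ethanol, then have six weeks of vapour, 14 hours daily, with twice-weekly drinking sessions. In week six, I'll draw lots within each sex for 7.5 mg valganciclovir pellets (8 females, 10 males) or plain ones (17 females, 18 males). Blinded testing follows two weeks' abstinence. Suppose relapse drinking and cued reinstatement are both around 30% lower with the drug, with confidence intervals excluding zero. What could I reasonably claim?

My first thought is whether heavier drinkers could land in the control group. With 18 treated and 35 control rats, some imbalance is possible, but drawing lots within sex prevents systematic selection, and the confidence intervals already allow for chance differences. An imbalance large enough to explain 30% on both outcomes seems unlikely. I would adjust for sex and pre-allocation intake, which should also improve precision.

Next I wonder what the drug is doing. It should kill dividing progenitors expressing thymidine kinase, but every rat is transgenic, so the comparison includes any effects independent of that ablation. Malaise would have to be appreciable to cut responding by nearly a third, and normal weight and locomotion would argue against it.

I think you could claim that valganciclovir, begun at the end of vapour exposure, reduces relapse drinking and cued reinstatement by about 30% in these ethanol-exposed transgenic rats. That supports a contribution from progenitors proliferating around abstinence. To attribute it firmly to their loss, I would want histological confirmation and drug-treated non-transgenic littermates. I would not claim a specific brain region or a sex difference from this result.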